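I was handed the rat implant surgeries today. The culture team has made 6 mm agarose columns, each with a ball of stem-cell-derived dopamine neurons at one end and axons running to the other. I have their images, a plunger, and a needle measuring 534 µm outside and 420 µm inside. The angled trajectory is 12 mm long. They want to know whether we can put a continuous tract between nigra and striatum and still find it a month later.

My first thought is to retract the needle over a fixed plunger, but that only takes care of unloading. Before then, the open tip crosses 12 mm of brain, which can enter and ram the column backward. Seating the graft flush would just put the load straight on it. I need a tip that stays shut until it arrives.

I'll use about 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside, leaving some to grip above the skull and bare shaft above that. I'll close one end with a bag sealer, trim the seal to 0.5 mm, and make three cuts through it parallel to the tubing, to let air out and help it tear. Then I'll adjust seals and cuts in a gel phantom until they hold going in and open with a light pull.

In surgery, I'll load the neuron end nearest the tip, slide on a sterile sheath, open the dura, and go to full depth. With the needle rigidly fixed, I'll pull the sheath up with forceps to break the seal. A separate arm will hold the plunger while needle and sheath come out.

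The price is a track about 150 µm wider, or roughly 65% more in cross-section. The benefit hasn't been quantified, so I'll euthanise a few rats immediately to see delivery damage apart from later degeneration. Thin sections could rip out the core. I'll instead cut slabs about 2 mm thick containing the whole trajectory, allow about a week per antibody step, clear them, and image by confocal. Against the culture images, I want distinct cell body and axon zones, with axons spanning the lumen. Intact agarose alone won't tell me that.

Even with good delivery, I should plan for only about half to have full-length axons at a month.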